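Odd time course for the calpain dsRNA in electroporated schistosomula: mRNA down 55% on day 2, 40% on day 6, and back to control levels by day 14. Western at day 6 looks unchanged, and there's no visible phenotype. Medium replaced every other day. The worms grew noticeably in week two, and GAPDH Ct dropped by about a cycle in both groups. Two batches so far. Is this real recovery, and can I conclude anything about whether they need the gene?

The recovery is probably real, as growth, dsRNA decay and medium changes can erode a single dose. The GAPDH shift fits bigger worms and cancels out against same-day controls, though I'd confirm with a second reference gene. You can't yet say whether they need calpain, because you haven't depleted the protein.

- Aim for sustained knockdown above 75% by keeping about 30 µg/ml dsRNA in the medium from the start and at every change. In newly transformed worms, soaking may do most of the silencing. This varies between labs, so compare it with and without your pulse. If both fail, try another fragment or electroporate around day 5.
- Run qPCR and Westerns on days 7, 14 and 21 in three batches, with irrelevant dsRNA controls, since the protein may be long-lived.
- Check that your antibody distinguishes calpain paralogues, and include a lysate dilution series to show you could detect a 50% drop.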